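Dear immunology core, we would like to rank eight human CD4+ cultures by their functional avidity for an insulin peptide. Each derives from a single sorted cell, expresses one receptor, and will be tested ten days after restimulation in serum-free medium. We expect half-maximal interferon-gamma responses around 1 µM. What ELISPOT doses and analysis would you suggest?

Ranking means reducing thousands of cells to one value, which can mislead when an unusual subset is outweighed by the rest. Whole-neuron extracts, for example, can miss kinase activation at the cell surface, probably because so much unaffected kinase is mixed in. In polyclonal T cell lines, the half-maximal concentration (EC50) similarly overlooks rare high-avidity clones, which form a tail at very low doses.

That requires different clones within a culture. Each of yours is one clone with one receptor, so its midpoint describes the clone you want to rank.

Use our ordinary half-log series from 30 µM to 10 nM, in duplicate with no-peptide controls. Fit one sigmoid per culture and rank by EC50.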